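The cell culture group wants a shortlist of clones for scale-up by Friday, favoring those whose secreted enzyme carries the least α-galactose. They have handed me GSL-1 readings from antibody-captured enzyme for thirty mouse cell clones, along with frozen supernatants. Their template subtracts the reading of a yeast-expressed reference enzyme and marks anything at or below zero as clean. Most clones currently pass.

Before I shortlist anything, I need to know whether that reference is actually dark. Yeast protein showing only high-mannose glycans can bind GSL-1, and at some inputs it can beat a galactosylated form. Subtracting it could pass exactly the clones we want to discard. The evidence is narrow and results differ among labs, so I will first run a dilution series of the reference beside buffer-only spots.

I will build the baseline from each clone's own enzyme, treating one aliquot with α-galactosidase plus α-N-acetylgalactosaminidase and mock-treating another. I need independent confirmation of removal and an antibody probe showing equal capture. I will compare samples only where signal climbs with input, since rankings can shift with concentration.

The cutoff will be the mean plus three standard deviations of replicate digested wells, once I have investigated any that stay bright. A clone is positive if it clears that line and loses signal on digestion. Microvirin will flag mannose-rich clones whose GSL-1 readings are ambiguous. I will confirm the finalists by mass spectrometry before recommending them.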